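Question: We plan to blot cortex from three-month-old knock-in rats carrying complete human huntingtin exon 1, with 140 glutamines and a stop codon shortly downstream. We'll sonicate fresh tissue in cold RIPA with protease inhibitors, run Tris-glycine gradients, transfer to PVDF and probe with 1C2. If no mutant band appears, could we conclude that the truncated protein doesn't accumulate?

Best answer: Degradation in the tube is the obvious worry, but cold lysis with inhibitors largely covers that. I'm more concerned that you would infer absence with tools proven on other forms of the protein. A short piece may fold or stick to surfaces differently from its parent, and go unseen despite containing the target sequence.

In knock-in mice, 1C2 can miss exon 1-sized huntingtin despite its long polyglutamine tract, and PVDF can lose it. You might therefore call an accumulating protein absent. Laboratories disagree even about mice, so for rats this is a suspicion to test.

Run duplicate lanes, comparing your method with nitrocellulose and mEM48, starting at 1:50. In mice, that combination reveals both soluble fragment and aggregates, provided you transfer the stacking region. Include wild-type rat and a repeat-matched exon 1 transgenic mouse lysate to locate the band, which should be near 50 kDa on your gel but can approach 100 kDa on Tris-acetate. A matching band in mutants, missing from wild type, would overturn your negative.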